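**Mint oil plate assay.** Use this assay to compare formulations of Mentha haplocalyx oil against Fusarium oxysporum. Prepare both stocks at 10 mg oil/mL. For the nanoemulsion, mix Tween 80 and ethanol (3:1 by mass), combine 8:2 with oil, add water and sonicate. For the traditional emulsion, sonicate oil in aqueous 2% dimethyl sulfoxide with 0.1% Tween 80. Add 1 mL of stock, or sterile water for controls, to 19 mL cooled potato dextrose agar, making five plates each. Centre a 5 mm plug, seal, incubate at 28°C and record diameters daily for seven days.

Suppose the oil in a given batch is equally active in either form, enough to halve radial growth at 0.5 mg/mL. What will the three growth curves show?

Colony diameter responds to anything that changes how fast hyphae extend, so I need to know what else reaches the agar with the oil. Both stocks are diluted twentyfold, giving 0.5 mg/mL oil. The nanoemulsion carries four parts of surfactant mixture per part of oil, which leaves 1.5 mg/mL Tween 80 and 0.5 mg/mL ethanol, or 0.15% and 0.05%. The traditional emulsion leaves 0.1% dimethyl sulfoxide and 0.005% Tween 80.

Could those carriers slow growth, given that the water control contains none of them? Ethanol and dimethyl sulfoxide generally need concentrations approaching a percent or more to inhibit such a fungus appreciably, roughly ten times what is present. The Tween deserves more thought because it differs thirtyfold between treatments, but it is a mild nonionic surfactant that Fusarium tolerates well and can even use as a nutrient. To separate the curves clearly, it would have to change extension by something like 10 to 20%, and my rough expectation is a few percent. Without any active oil, I would expect all three sets to grow nearly alike. Carrier-only plates would document that, but their absence is unlikely to mislead here.

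I also wonder about oil evaporating over the week. Cooled agar and sealed plates limit that loss, and although some late weakening is possible, it should not erase a twofold difference in growth.

I therefore expect the water control to rise fastest and almost linearly after a short lag, with the two oil curves lying nearly on top of each other at about half its slope. As a rough illustration, if the control reaches 75 mm on day seven, both treatments will be near 40 mm, which is 50% inhibition after subtracting the 5 mm plug. The assay will correctly show the two formulations as equally active.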